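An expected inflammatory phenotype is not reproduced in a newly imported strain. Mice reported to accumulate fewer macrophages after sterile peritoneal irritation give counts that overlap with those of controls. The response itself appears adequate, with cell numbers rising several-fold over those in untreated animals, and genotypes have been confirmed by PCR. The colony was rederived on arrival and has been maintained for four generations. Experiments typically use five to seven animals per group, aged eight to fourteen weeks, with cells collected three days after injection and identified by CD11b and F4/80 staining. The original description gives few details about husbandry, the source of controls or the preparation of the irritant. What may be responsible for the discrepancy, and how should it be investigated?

The first suspect is the control comparison. If the original mutants were compared with purchased or separately bred mice, background or microbiota could have produced the difference, and rederivation would have replaced the flora. Use cohoused, sex-matched littermates from heterozygous crosses, and check the background with a SNP panel. Ask the authors for their controls, irritant recipe and harvest time before breeding more animals.

The experiment may also be too small. With a coefficient of variation of 30%, detecting a 30% reduction at 80% power takes about 16 mice per group, so overlap among five to seven is unsurprising. The quickest check is to analyze the existing experiments together, with experiment as a blocking factor, and see whether the confidence interval excludes the published effect. Narrow future groups to eight to ten weeks of age.

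Stimulus and timing come next, since a strong response can conceal a partial defect or allow it to catch up by day three. If the irritant is thioglycollate, potency varies with formulation, lot and aging. Use a single batch, typically 1 mL of aged 3 to 4% Brewer medium, and pilot a lower dose alongside it. Collect at about 18 hours and three days, adding day five if numbers permit.

CD11b and F4/80 alone can also blur the result, because eosinophils express both, and resident macrophages are counted with recruited ones. Exclude Siglec-F and Ly6G positive cells, then use Ly6C and Tim-4 to help separate incoming monocytes from residents. Report absolute numbers using counting beads and a consistent lavage, and include untreated mice of both genotypes. Existing files can be regated now to remove likely eosinophils by their high side scatter.

Finally, PCR confirms the allele but not loss of function, so check the protein in macrophages. If it is absent and an adequately powered littermate study remains negative, test the originating laboratory's mice and irritant side by side with the local ones. The phenotype may depend on their conditions.

Equal late counts can also hide a migration defect, possibly because slower entry and slower exit cancel. Before calling migration normal, give 1.25 µg LPS or PBS intraperitoneally four days after thioglycollate and lavage four hours later. Provided LPS clearly lowers control macrophage counts, a smaller proportional fall in mutants suggests impaired exit. Whatever the counts, also compare transwell migration with and without MCP-1, using macrophages unexposed to LPS.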